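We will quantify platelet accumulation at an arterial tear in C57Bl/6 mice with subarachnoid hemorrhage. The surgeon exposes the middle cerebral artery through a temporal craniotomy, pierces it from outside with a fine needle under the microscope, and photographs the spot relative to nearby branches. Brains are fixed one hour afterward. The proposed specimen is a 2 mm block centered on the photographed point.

Center the block on the photographed puncture, as proposed, and section serially through it. Measure platelet area where the wall is breached, confirming intact vessel on either side.

Collection needs to reach back to the carotid canal when a filament is advanced unseen inside the artery, because in this strain it usually appears to exit at the proximal internal carotid bend. Here the needle enters from outside at an observed location, and nothing travels around that bend. The local block will contain the injury, so no further mapping is required.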